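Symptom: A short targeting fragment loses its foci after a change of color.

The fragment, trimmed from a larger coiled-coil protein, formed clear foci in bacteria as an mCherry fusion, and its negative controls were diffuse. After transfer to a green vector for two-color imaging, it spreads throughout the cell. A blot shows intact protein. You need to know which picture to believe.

Possible cause: Weak mCherry self-association may have replaced the coiled coil, which tag-only and mutant controls cannot reveal. Evidence for this is sparse, so test it.

Remedy: Fuse the fragment to monomeric superfolder GFP (lysine 206) and to two dimerizing versions (alanine 206 or tyrosine 149). Match linkers, orientation and expression, and confirm that the free tags are diffuse. If only the dimerizing versions restore foci, describe the fragment as sufficient when dimerized. If the monomer localizes, it needs no added dimerizer. If all three fail, report unexplained tag dependence.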